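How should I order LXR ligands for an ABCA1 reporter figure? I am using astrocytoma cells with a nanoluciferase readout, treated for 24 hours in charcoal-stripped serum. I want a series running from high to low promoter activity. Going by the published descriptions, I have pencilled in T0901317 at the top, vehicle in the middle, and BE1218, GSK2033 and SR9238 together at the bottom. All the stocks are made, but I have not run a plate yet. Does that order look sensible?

Move BE1218 provisionally between T0901317 and vehicle. Despite its inverse agonist label and its resemblance to GSK2033 and SR9238, it can recruit the coactivator SRC1, preferentially to LXRβ, and partially activate this kind of reporter. The other two should fall below baseline. The evidence is limited and conflicts with earlier descriptions, so your own plate must settle the order.

Titrate every ligand alongside vehicle and T0901317, initially going no higher than 1 µM, because SR9238 can spuriously raise nanoluciferase signal above that. Express each result as 100 × (compound − vehicle)/(T0901317 maximum − vehicle). Full agonists level off near 100, partial agonists level off at a lower positive value, and suppressors go negative. Rank by the value at the concentration you will use, and leave compounds tied when they differ by less than replicate error.

For support, measure SRC1 recruitment to LXRβ by TR-FRET, remembering that full recruitment can accompany only partial induction. Confirm the order with endogenous transcripts and viability. Call the negative compounds suppressors, since they might be blocking residual sterols.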